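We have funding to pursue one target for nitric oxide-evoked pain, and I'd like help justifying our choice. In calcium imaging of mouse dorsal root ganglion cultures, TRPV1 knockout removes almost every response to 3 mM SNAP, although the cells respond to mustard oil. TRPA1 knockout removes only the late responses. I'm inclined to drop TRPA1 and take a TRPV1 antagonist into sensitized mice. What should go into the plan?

The usual approach ranks targets by how much each knockout removes, but that assumes each deletion leaves the other channel working normally. Neurons lacking TRPV1 can lose nearly all their TRPA1-mediated SNAP responses while still responding to concentrated mustard oil. An acute TRPV1 antagonist leaves most of those responses, so your drug could achieve far less than your knockout promises.

Support for this is narrow and results differ across labs. It doesn't extend to all weak agonists either, as many TRPV1 knockout neurons respond to lidocaine or hemin. Test it before committing the money.

1. Rescore five-minute SNAP applications. Place the cutoff at the first minimum beyond the background peak of the fold-change histogram, and separate early from late onset at roughly one minute, adjusted to your traces.
2. Treat wildtype cultures with 1 µM BCTC to block TRPV1 or 100 µM AP-18 to block TRPA1, beginning three minutes before SNAP. Verify each block with that channel's standard agonist.
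3. Pilot the donor you will use in animals on wildtype and all knockout cultures, measuring response size and percentage responding. Allow k/p cells for k responders at rate p, treating rates near the double knockout's as possible background.
4. Compare BCTC with TRPV1 deletion. This matters most for your decision. If late responses survive BCTC and yield to AP-18, TRPA1 probably carries them and should stay in the program.
5. Sensitize TRPV1 knockout cultures for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS, alongside untreated sister cultures. Even partial recovery shows that late responses can occur without TRPV1.
6. Confirm that sensitized double knockouts remain at background for SNAP and respond to ATP.

If that pattern holds, include each antagonist alone and both together in the animal work. In sensitized mice, reducing pain from nitric oxide donors may require removing both channels' contributions.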